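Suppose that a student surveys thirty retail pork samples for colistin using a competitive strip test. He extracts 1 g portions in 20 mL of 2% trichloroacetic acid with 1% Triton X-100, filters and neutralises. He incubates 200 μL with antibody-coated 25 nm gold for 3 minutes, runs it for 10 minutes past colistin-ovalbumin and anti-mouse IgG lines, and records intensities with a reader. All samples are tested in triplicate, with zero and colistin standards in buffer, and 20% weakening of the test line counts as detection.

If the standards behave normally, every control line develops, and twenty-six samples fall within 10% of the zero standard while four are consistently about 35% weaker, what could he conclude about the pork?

Let's start with what the strip was calibrated on, which is clean buffer. It relies on a pH and salt level that allow antibody binding, on gold that stays dispersed, and on steady flow. Our extract contains neutralised trichloroacetate, Triton and soluble meat components, any of which could weaken the test line without colistin. A visible control line would not exclude that.

How large is that effect here? We need about 35% suppression to explain the four samples, yet twenty-six pork extracts containing the same reagents sit within 10% of the buffer zero. So the extracts evidently behave much like buffer, and general matrix interference is too small.

Could those four be peculiar, perhaps fattier or less well neutralised? We have diluted the meat roughly twentyfold, precipitated most protein and filtered it, which leaves little room for such large differences between cuts. A neutralisation slip is also unlikely to give the same drop consistently in four samples, and checking pH is easy. A cross-reacting relative such as polymyxin B remains possible, although colistin is the likelier residue in pigs.

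We can therefore call four of thirty samples, about 13%, screen-positive and most likely containing colistin, while twenty-six have none detectable by this method. Those negatives could still contain some below the cutoff, since each 1 ng/mL in extract represents roughly 20 µg/kg in meat before recovery losses. To confirm identity or claim that a residue limit is exceeded, he would need a quantitative confirmatory method such as LC-MS/MS.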